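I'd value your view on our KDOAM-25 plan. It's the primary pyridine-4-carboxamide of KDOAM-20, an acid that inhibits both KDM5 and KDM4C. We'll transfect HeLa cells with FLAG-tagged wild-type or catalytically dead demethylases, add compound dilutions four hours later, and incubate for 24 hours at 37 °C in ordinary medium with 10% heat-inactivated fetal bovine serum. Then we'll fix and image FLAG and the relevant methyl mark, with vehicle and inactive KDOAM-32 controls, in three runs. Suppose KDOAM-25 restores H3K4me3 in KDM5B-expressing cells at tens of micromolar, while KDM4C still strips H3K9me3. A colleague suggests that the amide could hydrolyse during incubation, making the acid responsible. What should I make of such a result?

Hydrolysis deserves consideration because it would produce an active inhibitor, and a small conversion could matter if the acid were much more potent in cells than the amide. Primary aromatic amides, however, are very stable near neutral pH. The electron-poor pyridine ring increases reactivity somewhat, but spontaneous conversion over 24 hours at 37 °C should still be negligible. Serum esterases that readily cleave esters generally act far more slowly on such amides, and there is no particular reason to expect efficient amidase activity against this compound in heat-inactivated serum or HeLa cells.

The likely traces would also be poorly placed to act. Acid formed in the medium would be charged and enter cells inefficiently, while the amide would remain in great excess. Acid formed inside cells could accumulate, but substantial accumulation should begin to inhibit KDM4C as well. Continued removal of H3K9me3 therefore argues against extensive conversion. It cannot exclude a trace, since the acid need not inhibit both enzymes equally, but it agrees with the chemistry.

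The need for tens of micromolar might seem to suggest a minor active product. Limited permeability, competition from cellular 2-oxoglutarate and an overexpressed target readily explain that requirement without one. Nonspecific stress is also an unlikely explanation if KDOAM-32 has no effect and H3K4me3 approaches the level in cells expressing dead KDM5B, with comparable FLAG signal and healthy nuclei.

The result is best read as inhibition of KDM5B in cells by KDOAM-25 itself, with selectivity over KDM4C across the concentrations tested. Hydrolysis is unlikely to account for it, and the plan can proceed as designed. The claim should retain its scope of modest cellular potency against overexpressed enzyme, with selectivity over other demethylases resting on their own measurements.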